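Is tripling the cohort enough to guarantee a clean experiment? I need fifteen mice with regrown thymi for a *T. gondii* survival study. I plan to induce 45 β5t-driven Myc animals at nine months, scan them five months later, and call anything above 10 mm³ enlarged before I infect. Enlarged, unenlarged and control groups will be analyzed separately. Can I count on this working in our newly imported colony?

**Best answer:** Run an uninfected pilot in your own colony before committing those mice, because both your headcount and your cutoff depend on it. Scan induced animals and doxycycline-treated littermates, then count thymic cells. Treat 10 mm³ and 100 million cells as starting values. Derive the volume that best picks out thymi exceeding 1.5 times the aged-control average count, and see how many mice it gets wrong.

Stain the epithelium too. Labeling near 60% in a small thymus is ordinary nonresponse, which is why grouping by reporter or genotype weakens the effect. Labeling far below that means you should troubleshoot induction.

Your design is right, but fifteen responders is only an expectation. The rough one-third rate applies to two weeks of 2 mg/ml doxycycline in water with 5% sucrose at 9–12 months, with experiments 3–6 months later, and your colony may differ. Expect enlarged mice to get through the acute phase and become moribund later, so make acute survival your endpoint.

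Divide fifteen by your pilot's response fraction, add some spares, and sort before infection as planned.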